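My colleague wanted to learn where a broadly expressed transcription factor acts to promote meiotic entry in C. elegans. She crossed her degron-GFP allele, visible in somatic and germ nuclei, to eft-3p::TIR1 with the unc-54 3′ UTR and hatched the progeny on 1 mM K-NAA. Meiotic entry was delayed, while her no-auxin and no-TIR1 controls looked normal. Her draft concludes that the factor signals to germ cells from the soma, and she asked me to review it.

Worms carrying this driver can lose much of a tagged protein from their germ cells on auxin, despite its somatic design. Weak germline TIR1 expression is the likely reason. Her delay could therefore arise partly or wholly within germ cells. Both controls would look normal either way, so they cannot support her conclusion. The effect is documented for one target under prolonged treatment, and experience elsewhere is mixed, so she needs to examine her own factor.

I recommended the following work, with the first step taking priority.

1. Image the factor in germ cells for every driver, at the same dose, duration and stage used for scoring. Choose the gonad's middle plane with an independent germline marker, then average about three distal regions.

2. Obtain background from untagged worms with the driver and marker, and a reference from tagged worms without TIR1. The fraction remaining is (test − background)/(reference − background).

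3. Repeat the imaging without auxin. Both eft-3p and sun-1p drivers can cause partial degradation on their own, so normal-looking siblings may already have less protein.

4. Remove the factor only from the germ line with sun-1p::TIR1. A delay would reveal a germline role. Normal timing would show that germline loss alone is insufficient, provided depletion is at least as deep as with eft-3p.

5. Try ges-1p::TIR1 in intestine and lim-7p::TIR1 in sheath, confirming that germline levels hold. These drivers may also affect other somatic cells.

6. Seek independent agreement by comparing germline-restricted RNAi with whole-animal RNAi.

She can keep her claim if somatic depletion delays meiosis while germline protein is measurably preserved. A negative result from verified germline depletion would strengthen it. Seeing the factor in germ nuclei does not prove that it works there, either. For now, her draft should say that depletion delays meiotic entry and that the site of action is unresolved.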